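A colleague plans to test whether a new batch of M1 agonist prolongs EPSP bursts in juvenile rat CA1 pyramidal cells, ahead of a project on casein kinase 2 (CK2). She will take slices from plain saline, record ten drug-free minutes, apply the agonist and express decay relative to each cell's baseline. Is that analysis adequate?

Yes. Normalization misleads after incubation in CK2 inhibitors, because it hides the slowing they cause themselves. TBB slows decay even with SK channels blocked, and can seemingly erase an M1 response while the agonist still roughly halves somatic SK current. Labs differ on this, so inhibitor experiments need raw decay checked against vehicle, with apamin-sensitive current measured for somatic questions.

Her baseline, however, is drug-free, and she asks only whether the agonist prolongs EPSPs. There is no inhibitor effect to conceal. She should normalize each cell as planned.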